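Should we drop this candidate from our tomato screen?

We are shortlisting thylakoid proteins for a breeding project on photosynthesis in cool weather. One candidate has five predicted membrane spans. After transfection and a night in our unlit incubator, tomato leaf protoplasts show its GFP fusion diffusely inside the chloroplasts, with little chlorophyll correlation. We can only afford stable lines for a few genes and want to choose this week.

Keep it until you have tested illuminated cells. Darkness permits chloroplast import but can stall thylakoid delivery, making a good candidate look stromal. Incubate half of a fresh transfection under growth lights and half in darkness, both in W5 at 22 °C for 12 hours, timed to the donor plants' daytime. If only the lit half shows GFP following chlorophyll, and a soluble stromal marker stays distinct, score the candidate as thylakoid associated. This advice rests on one overexpressed Arabidopsis protein, so the paired plates are your check that it holds in tomato.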